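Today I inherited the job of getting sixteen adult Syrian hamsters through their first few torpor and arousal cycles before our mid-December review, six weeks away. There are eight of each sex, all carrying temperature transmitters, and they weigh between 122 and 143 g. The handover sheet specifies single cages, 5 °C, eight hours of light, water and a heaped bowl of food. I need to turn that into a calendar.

The heaped bowl is my problem. Hamsters do eat between bouts, but they are facultative hibernators, and well-fed ones can wait three months. Shortage should cut that to one in both sexes.

First I need approval covering cold plus restriction, with weight-loss and bout-length limits, because an animal that cannot rewarm may die.

Days 0–20 stay as acclimation, which brown fat probably needs. Animals above 140 g often hibernate poorly, so I'll give the heavy ones about 8–10 g daily, adjusted individually, aiming for 115–135 g. Then I'll clear hoards, spare the nests, and feed 10 g on day 21, 5 g on day 22 and 3 g daily thereafter. Onset should come around day 31.

The schedule rests on one laboratory's work, and it is unclear whether it means chow or sunflower seeds. I'll pilot one, tracking weight, onset and arousals.

I'll log temperature hourly and score entry separately from cycles ending in spontaneous rewarming. Torpid animals get a five-minute breathing check daily, and undetectable breathing means calling the vet immediately.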